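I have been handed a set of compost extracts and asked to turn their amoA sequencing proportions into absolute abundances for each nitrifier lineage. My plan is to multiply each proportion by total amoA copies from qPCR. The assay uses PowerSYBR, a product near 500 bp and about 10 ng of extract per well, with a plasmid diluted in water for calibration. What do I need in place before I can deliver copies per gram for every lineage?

Each total comes from reading a compost well against plasmid wells that hold almost no DNA. In long-amplicon PowerSYBR reactions, such DNA-poor wells amplify less efficiently than DNA-rich ones. The difference compounds over cycles, so my totals would be too high, and multiplication would pass that error to every lineage. An acceptable standard-curve slope would not warn me.

The main thing I need is carrier DNA in the whole master mix. It lifts the standards while barely changing the extracts, which largely closes the efficiency gap and reduces the overestimate. I must keep it at or below 0.1 ng/µL, since higher doses give artifactual efficiencies above 100%.

Even with carrier, DNA-rich samples can read about threefold high against a circular plasmid, and that belongs in the note accompanying my table. Linearizing the standard is the first thing to try for this remainder, though its effect is untested.

I will make sure my primers do not match pUC19, add it at 0.05 ng/µL final for standards, extracts and blanks, and scale the proportions with those totals.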